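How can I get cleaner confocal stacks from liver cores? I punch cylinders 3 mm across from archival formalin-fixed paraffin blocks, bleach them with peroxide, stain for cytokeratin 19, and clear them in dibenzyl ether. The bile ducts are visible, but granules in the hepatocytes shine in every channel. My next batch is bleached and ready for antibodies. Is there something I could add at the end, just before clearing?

Treat them now, before the antibodies. Soak the cores for three hours in darkness in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5. Wash in PBS for an hour twice, then overnight. The pigment stays dim through weeks of staining and clearing. Adding copper at the end, as people do with slides, would suppress your duct signal too. Experience varies between labs, so compare treated and untreated cores, including no-primary controls, at fixed confocal settings. Look for lower background with undiminished background-subtracted signal at both edge and center.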